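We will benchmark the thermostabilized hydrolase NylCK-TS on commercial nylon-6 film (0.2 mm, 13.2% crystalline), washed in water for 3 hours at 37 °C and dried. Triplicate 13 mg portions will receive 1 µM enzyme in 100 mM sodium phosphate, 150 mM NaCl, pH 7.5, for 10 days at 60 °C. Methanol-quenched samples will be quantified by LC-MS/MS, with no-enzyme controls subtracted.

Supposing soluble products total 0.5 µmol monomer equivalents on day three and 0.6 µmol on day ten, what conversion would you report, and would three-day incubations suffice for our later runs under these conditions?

The nylon-6 repeat unit has a mass of about 113 g/mol, so 13 mg of film contains about 115 µmol of monomer equivalents. The soluble products therefore represent 0.44% conversion on day three and 0.52% on day ten. Washing the film and subtracting the no-enzyme controls account for leaching of residual caprolactam and oligomers, which matters at such low yields.

The reaction slows sharply. It averages about 0.17 µmol per day over the first three days and only 0.014 µmol per day over the next seven, a roughly twelvefold drop. Day three thus captures about 83% of the final product in 30% of the time.

One might wonder whether the soak itself contributes to this slowdown. Water lowers the glass transition of nylon-6 well below 60 °C, so the film could crystallize somewhat and become less digestible. To alter the choice of incubation time, however, that would have to make a three-day run behave differently from the first three days of this one. Later runs will use the same film, wash, buffer and temperature, so any annealing will follow the same course and is already included in these yields. It could bear on why the reaction slows, as could enzyme inactivation or exhaustion of accessible surface chains, but it changes neither the amount released nor the small return from waiting another week.

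Report approximately 0.44% conversion to soluble products at three days and 0.52% at ten days, with the spread of the triplicates. Three-day incubations will suffice for later runs under these conditions, with the results labelled as three-day yields.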